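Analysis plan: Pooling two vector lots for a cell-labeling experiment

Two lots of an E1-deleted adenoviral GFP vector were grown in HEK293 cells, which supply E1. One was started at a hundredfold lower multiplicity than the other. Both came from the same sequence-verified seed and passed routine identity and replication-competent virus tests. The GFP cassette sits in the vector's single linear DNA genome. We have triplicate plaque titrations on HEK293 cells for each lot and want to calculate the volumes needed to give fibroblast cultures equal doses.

A plaque count tracks a payload only as far as that payload travels with the genes needed to form plaques. The link can break in a segmented virus when producer cells make one whole segment unnecessary. After a dilute inoculation, particles without that segment may accumulate while the titer stays normal.

This vector has one genome molecule, and GFP is joined to its essential genes. There is no separate piece to leave behind, even though the cells supply E1. The difference in starting multiplicity therefore gives no reason to suspect that kind of loss, and we will dose by plaque titer as usual.

For each titration, we will multiply the plaque count by the dilution factor and divide by the volume plated. Each lot's titer will be the geometric mean of its three estimates, reported with their range. The volume per well will equal cell number multiplied by the desired plaque-forming units per cell, divided by that titer. If the lots are pooled, we will use their volume-weighted mean titer in the same calculation.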